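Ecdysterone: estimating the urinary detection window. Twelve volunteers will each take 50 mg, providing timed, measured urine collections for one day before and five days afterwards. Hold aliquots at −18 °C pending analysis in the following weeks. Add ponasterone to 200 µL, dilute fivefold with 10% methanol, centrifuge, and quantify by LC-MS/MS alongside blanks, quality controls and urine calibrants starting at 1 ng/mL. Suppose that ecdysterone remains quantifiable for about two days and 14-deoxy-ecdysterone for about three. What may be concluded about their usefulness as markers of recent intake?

Your study samples will have been collected and stored for longer than freshly prepared calibrants, and ponasterone added afterwards cannot correct for earlier losses. However, these steroids should be fairly stable in urine over hours of handling, a few thaws and weeks frozen. With an elimination half-life of several hours, even a 20% loss would move the cutoff by only a few hours, and substantial degradation is unlikely.

Ponasterone also elutes separately from the analytes, so differences in ion suppression between urines won't cancel exactly. Fivefold dilution and urine calibrants limit this. It could change a borderline sample near 1 ng/mL, but is unlikely to create a whole day's difference across twelve volunteers.

Finally, spinach and quinoa supply ecdysterone. Your predose collections show whether background is appreciable in these volunteers, although an isolated low positive elsewhere would not identify its source.

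You can conclude that both compounds are useful markers of recent intake, with windows of about two days for ecdysterone and three for 14-deoxy-ecdysterone after a single 50 mg dose at this quantification limit. Measure both, since the metabolite extends the window while the parent confirms exposure directly, and report the individual ranges. Distinguishing supplements from food would require separate dietary data.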